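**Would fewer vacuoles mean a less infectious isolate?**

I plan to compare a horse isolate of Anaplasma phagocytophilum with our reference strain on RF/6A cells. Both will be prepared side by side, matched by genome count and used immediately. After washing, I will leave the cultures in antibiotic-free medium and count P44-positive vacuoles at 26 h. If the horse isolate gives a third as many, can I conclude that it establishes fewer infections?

**Best answer**

Most people would ask whether one inoculum had sat around losing infectivity, but immediate, parallel use takes care of that.

I am more concerned that a single late observation stands in for an early event. If a response recedes in the meantime, a small reading can mean either that little happened or that much has been undone. Formulation chemists meet this when digesting oily drug mixtures: drug in the watery phase drops within minutes, then partly returns, so the last sample conceals the fall.

Your early event is vacuole formation, and emptying undoes it. An isolate that merely exits sooner could look less infectious, so your conclusion would not follow.

For the strain with established timings, release in RF/6A cells starts around 18 h. It destroys primary vacuoles and seeds secondary ones, leaving 26 h counts about fourfold low. Chloramphenicol at 105 µM from 16 h prevents this through fixation at 24–26 h.

Your isolates may differ. For each, move hourly supernatants onto fresh cells to find the first release of infectious bacteria. Add the drug about two hours before that point, verify that vacuoles remain full, and compare those counts.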